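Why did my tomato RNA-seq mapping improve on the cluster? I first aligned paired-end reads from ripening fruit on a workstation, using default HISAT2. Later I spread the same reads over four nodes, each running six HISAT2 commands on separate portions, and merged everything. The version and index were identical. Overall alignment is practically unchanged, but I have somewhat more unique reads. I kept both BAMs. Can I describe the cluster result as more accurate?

Look up the newly unique reads in your workstation BAM, matching by read name and mate. If most had an `NH` tag above 1 there and now have `NH:i:1`, your gain consists of reads that lost their alternative placements. That is no evidence of greater accuracy.

HISAT2 remembers splice sites within each process, and you ran 24 independent processes across those four nodes. Each had less junction evidence. You might expect more ambiguity as a result, but remembered junctions seem mainly to create additional matches. An affected read still maps somewhere, which explains your steady overall rate.

Next, count unique reads and secondary alignments in both files, using `samtools view -c -f 256` for the latter. Express each change as 100 × (cluster − workstation) / workstation. Also compare mismatch rates and count unique reads whose coordinates changed.

A percent or two more unique reads and roughly a tenth fewer secondary records would be unsurprising, although those sizes are not established for tomato. Investigate opposite or far larger changes. In future, run fewer processes with more threads, consistently across samples.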